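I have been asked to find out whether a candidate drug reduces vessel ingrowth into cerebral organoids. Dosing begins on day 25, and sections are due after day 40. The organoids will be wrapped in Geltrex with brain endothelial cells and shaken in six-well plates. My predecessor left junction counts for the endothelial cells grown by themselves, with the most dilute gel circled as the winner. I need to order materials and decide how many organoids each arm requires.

Any drug effect depends on vascularized controls reaching day 40, so the gel comes first. Those counts describe cells that stay in gel. Mine only wait there until degradation and tissue growth bring them to the organoid, where they can form networks. Following the circled result risks losing droplets before dosing, since even 60% breaks easily.

I will begin with 80% Geltrex and 50,000 cells per 25 µL droplet. Evidence for that figure is narrow, so I will check droplet survival and CD31-positive ingrowth in a shaken pilot, then size the arms from the usable fraction.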